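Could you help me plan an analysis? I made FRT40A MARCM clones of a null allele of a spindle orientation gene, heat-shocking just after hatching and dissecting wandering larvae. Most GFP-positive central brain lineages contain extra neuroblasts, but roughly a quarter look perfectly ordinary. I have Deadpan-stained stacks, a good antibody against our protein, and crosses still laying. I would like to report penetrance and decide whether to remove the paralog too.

Before touching the paralog, find out whether those ordinary lineages are mutant. Central brain neuroblasts can switch off an intact tub-GAL80 and pass that state to their progeny. The lineage turns green without recombining and keeps its wild-type allele. Such lineages can make up something like a fifth of labeled clones, though insertions differ widely.

1. Repeat the staining with one channel reserved for your antibody. This matters most, because it tests each clone independently of GAL4. Brightness, shape, another UAS reporter, and missing GAL80 RNA cannot do that.

2. If the protein might persist after recombination, put a GAL4-independent marker distal to the FRT on the GAL80 arm. True clones lose it even when old protein remains.

3. Keep to one GAL4 copy, since two raise background. A second GAL80 can reduce background without necessarily abolishing it, and both copies must be distal to the FRT on the same arm.

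4. Count neuroblast clones per lobe in unshocked siblings, including empty lobes. Ideally, add shocked larvae lacking FLP, because leaky FLP makes real recombinants. Match the GAL80 insertion, age, food, temperature, and genetic background.

5. Call genotypes blind to phenotype, calculate penetrance among verified mutants, and report how many clones failed verification. Never drop one for looking normal.

6. For your existing stacks, estimate the false fraction as f ≈ b/m, where b and m are clones per lobe in background controls and induced larvae. Mutant penetrance is approximately (observed − f × control)/(1 − f), where control is the phenotype frequency in wild-type clones. This assumes that heterozygotes are normal and induction leaves background unchanged. Bootstrap over brains, and show this as a sensitivity analysis beside the raw value.

If the ordinary-looking fraction is near f, your data are compatible with full penetrance. The paralog becomes worth pursuing if verified mutants still look normal.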